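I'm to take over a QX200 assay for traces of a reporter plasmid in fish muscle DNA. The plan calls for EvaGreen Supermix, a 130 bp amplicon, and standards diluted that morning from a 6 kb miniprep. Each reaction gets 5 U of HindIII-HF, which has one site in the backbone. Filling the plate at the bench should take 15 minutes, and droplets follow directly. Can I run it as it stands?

Reading through, I see one reaction that has no step of its own. It's supposed to happen while I pipette, in a solution formulated for a different enzyme. Units measured under ideal conditions are no promise of activity there, and nothing later in the procedure directly reports whether the work got done.

The work here is opening the plasmid. Circles that remain supercoiled can amplify weakly, leaving droplets between the positive and negative clusters. My counts would tend to be low, and a sample containing only a few molecules might be called negative.

This particular pairing is a poor one. HindIII-HF may be recommended, but in EvaGreen Supermix most plasmid is still supercoiled after 15 minutes at room temperature. At 37 °C it gets cut. ScaI-HF manages at room temperature, if incompletely, and with no explanation for that I can't reason from one enzyme to the next.

I'll hold the samples until I've run a gel. I need two 22 µL reactions, each with 1× supermix, 5.5 U of HindIII-HF and about 140 ng of plasmid so that I can see it. One gets 15 minutes on the bench and the other 15 minutes at 37 °C. Beside them go untouched plasmid and a digest in the enzyme's own buffer. If the warmed lane matches that digest at 6 kb, I'll check that warming doesn't raise the positives in blanks, and then write the incubation in ahead of droplet generation.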